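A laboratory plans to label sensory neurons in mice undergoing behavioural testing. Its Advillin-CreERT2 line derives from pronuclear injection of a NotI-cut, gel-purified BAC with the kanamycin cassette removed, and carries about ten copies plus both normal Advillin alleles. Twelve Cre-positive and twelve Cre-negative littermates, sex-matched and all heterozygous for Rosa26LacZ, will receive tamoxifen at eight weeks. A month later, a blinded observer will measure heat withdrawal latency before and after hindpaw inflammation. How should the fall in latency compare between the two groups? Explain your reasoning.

If this comparison misled you despite clean controls, the cause would most likely be something inherited with the transgene, since tamoxifen, background and the reporter allele are matched.

Working backwards, the insertion could have disrupted a pain-related gene, or abundant CreERT2 could have stressed the neurons once tamoxifen sent it into the nucleus. To change the fall in latency, either would have to appreciably alter nociceptor function or inflammation. A hemizygous insertion normally leaves the other copy of its locus intact, and Cre activation is brief, occurs in non-dividing cells and is followed by a month of recovery. The resulting beta-galactosidase is generally well tolerated. A substantial effect is possible but unlikely.

One step earlier is the construct itself. A BAC can carry neighbouring genes, and gel purification wouldn't remove any lying within the insert. Your controls couldn't distinguish their overexpression from an effect of Cre. However, one would have to be both overexpressed and influential in heat sensitisation, and nothing given points to that. The kanamycin cassette is gone, and both native Advillin alleles remain, so you also avoid the loss of gene dosage that a knock-in could cause.

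You should expect inflammation to shorten withdrawal latency by about the same amount in both groups, from similar baselines. Recombination here only removes the reporter's stop cassette, labelling the neurons without deleting anything they need for sensitisation.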